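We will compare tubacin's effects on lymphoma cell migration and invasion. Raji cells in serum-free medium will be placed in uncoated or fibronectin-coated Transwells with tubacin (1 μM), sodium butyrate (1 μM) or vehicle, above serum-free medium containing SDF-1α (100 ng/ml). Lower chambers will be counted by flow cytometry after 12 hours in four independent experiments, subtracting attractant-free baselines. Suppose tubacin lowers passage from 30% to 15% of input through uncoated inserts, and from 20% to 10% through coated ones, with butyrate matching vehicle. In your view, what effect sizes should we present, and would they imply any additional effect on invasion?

Let's put the numbers side by side. Uncoated passage falls by 15 percentage points and coated passage by 10, but both are halved. The coating lets through two thirds as many cells with vehicle (20/30) and two thirds with tubacin (10/15).

Could we be counting fewer cells because tubacin kills them or slows division? Raji cells double in roughly a day, so 12 hours gives at most about 1.4-fold growth, and less without serum. Even complete arrest would lower counts by no more than about 30%. Death alone would have to remove half the cells, which is unlikely in 12 hours at 1 μM, a dose at the low end of tubacin's usual cellular range. A parallel viable count in the same medium would size any small contribution.

Could the gradient run down? SDF-1α diffuses a few millimetres over this period, so the gradient will weaken, but similarly with drug and vehicle. With net passage of only 20 to 30%, and clear responses to both coating and drug, we have little reason to suspect a ceiling hiding a difference.

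We should also check the butyrate dose. It generally needs high micromolar to millimolar concentrations to inhibit deacetylases in cells, so at 1 μM we expect it to match vehicle. That leaves our tubacin comparison intact, but we can't use it as evidence of HDAC6 specificity.

We should present a 50% relative reduction in each assay, a treated-to-vehicle ratio of 0.5, alongside the absolute drops of 15 and 10 percentage points. The ratio of those ratios is 1.0, which we should report with its interval across the four experiments. The results imply no additional effect on invasion, as modelled by passage through fibronectin-coated inserts, because reduced migration accounts for the whole decrease.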